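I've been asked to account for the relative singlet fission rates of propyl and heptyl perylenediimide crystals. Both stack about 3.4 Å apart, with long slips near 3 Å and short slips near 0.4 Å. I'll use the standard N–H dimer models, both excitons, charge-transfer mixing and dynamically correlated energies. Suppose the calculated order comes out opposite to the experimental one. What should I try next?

Crude energy gaps would be most people's first suspect, but mine will already include dynamic correlation.

Before paying for better theory, I should ask whether the right atoms are present. I am treating two different molecules as the same bare core, as though their substituents did nothing except set the packing. Yet a group that rests against a neighbour may also take part in the electronic interaction, and no larger active space can recover atoms I have deleted.

Both of my stacks have the offsets that put chain hydrogens next to the other molecule's π carbons. Probably through that proximity, chains can shift the coupling up to about twofold while excitation energies hardly budge. Similar packings can shift in opposite directions, so the N–H models alone could invert my order, and I might wrongly blame crystal defects.

My next move, then, is to restore at least ethyl. Trying methyl would only risk false reassurance, since it misses the same contacts. I'll view the complete dimers, keep each chain as far as it touches the partner, and hold its orientation and the core positions at their crystal values. At one cheap level, I'll check the couplings against full propyl and full heptyl, adding carbons if needed. Then I'll compare V² exp(−ΔE/2kT) again, with V the coupling and ΔE the triplet-pair energy minus the singlet energy, trusting the order only if it survives the leftover truncation error.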